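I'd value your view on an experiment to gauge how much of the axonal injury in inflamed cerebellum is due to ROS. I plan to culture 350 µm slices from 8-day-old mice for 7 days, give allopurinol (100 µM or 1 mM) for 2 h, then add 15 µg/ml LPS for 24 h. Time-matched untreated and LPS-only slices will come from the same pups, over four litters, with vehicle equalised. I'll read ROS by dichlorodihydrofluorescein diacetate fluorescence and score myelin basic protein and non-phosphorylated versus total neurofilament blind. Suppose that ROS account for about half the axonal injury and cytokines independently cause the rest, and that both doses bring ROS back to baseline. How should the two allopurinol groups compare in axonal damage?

I start with LPS activating microglia, which release ROS and cytokines. If allopurinol removed only ROS, both doses would leave about half the excess axonal injury. But I need to follow where the drug goes.

Allopurinol and its product oxypurinol inhibit xanthine oxidase at micromolar concentrations, so 100 µM should already block most of it. The extra 900 µM mainly feeds other processes. Allopurinol enters purine salvage, forms ribonucleotides and disturbs nucleotide metabolism, and at high concentrations it can dampen inflammatory activation and cytokine release. Cytokines causing injury independently of ROS doesn't make their production independent of the drug. Halving that contribution would reduce residual injury from 50% to roughly 25%, and an effect of that order is plausible at 1 mM.

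Next I follow the readouts. The dye must enter cells, be de-esterified and become oxidised, so baseline fluorescence tells me nothing about cytokine output. Injured axons gain non-phosphorylated neurofilament, but those that disintegrate drop out of the ratio. Drug toxicity could therefore distort the score, although total neurofilament and a drug-only group should expose substantial loss.

I expect 1 mM to leave less axonal damage than 100 µM despite identical ROS readings, with the lower dose near half the LPS-induced injury and the higher closer to untreated slices. Crediting all that protection to ROS would overestimate their share. I would measure TNF-α, IL-1β, IL-6 and microglial activation at both doses, estimate the ROS contribution only from a dose that leaves these unchanged, and confirm it with an unrelated antioxidant.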